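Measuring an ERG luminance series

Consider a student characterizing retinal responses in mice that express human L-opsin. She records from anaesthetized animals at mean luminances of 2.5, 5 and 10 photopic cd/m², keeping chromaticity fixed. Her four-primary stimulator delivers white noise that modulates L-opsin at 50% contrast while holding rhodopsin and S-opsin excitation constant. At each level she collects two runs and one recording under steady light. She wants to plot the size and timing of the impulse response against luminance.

The analysis depends on which pigment carries the modulation. When rhodopsin is modulated in these mice at about 2.5 to 10 cd/m², the impulse response can be close to a mirror image of the cone response, and only slightly smaller. Its main trough is then an inverted P1, easily mislabelled N1. Such recordings need their polarity classified first, with inverted levels presented outside the rod curves.

Here, however, the modulated pigment is L-opsin and rhodopsin is held constant. The student is measuring the directly driven cone response, which has the conventional trough followed by a peak. Ordinary peak measurement is appropriate at all three luminances.

Begin by cross-correlating each recording with the L-opsin excitation sequence. For each lag, multiply the mean-subtracted excitation by the voltage recorded that much later, and average over time. The reference must be pigment excitation, because silent substitution can drive individual primaries in counterphase to it. Apply the same computation to the steady-light recording to establish the noise level.

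Next, assess repeatability by correlating the two impulse responses point by point. Average runs that agree, and flag any response that cannot be distinguished from noise.

Define the baseline as the average over the opening 6 ms. Locate the first trough, N1, and the following peak, P1. Cone responses are faster than rod responses, so these should lie at roughly 15 and 40 ms. Measure N1 from the baseline and P1 from the bottom of N1, and express both latencies relative to zero lag. Finally, plot each quantity against luminance, including all three levels in one cone series.

Laboratories have not obtained uniform results with these recordings, including the reversal under rhodopsin modulation. Readers should therefore treat the quoted times as guides and verify the search windows against their own waveforms.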